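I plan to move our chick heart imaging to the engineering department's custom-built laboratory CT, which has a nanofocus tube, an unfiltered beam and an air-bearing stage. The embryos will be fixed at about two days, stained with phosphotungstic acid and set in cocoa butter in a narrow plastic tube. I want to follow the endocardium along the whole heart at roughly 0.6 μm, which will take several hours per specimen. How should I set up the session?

A good stage will hold the tube steady, but I also need the moist tissue inside to keep its shape, and my target is one cell thick. In submicron laboratory scans of these embryos, a bare tube can give softer edges, more membrane collapse and a fainter endocardium than one wrapped in reflective film. Realigning the projections won't be enough, since that moves whole images and cannot undo deformation.

The film probably helps by reflecting radiant heat from the source. It also filters the beam slightly, which could account for part of the gain.

My steps will be these:

1. I'll mount each embryo in cocoa butter in a 4 mm straw, for a smooth, even background.
2. I'll wind three layers of aluminised Mylar around the outside, about 120 μm altogether.
3. I'll start at 40–60 kV and set the exposure with the film on, so that its absorption is allowed for.
4. I'll still collect a reference scan and correct for drift. The combination resolves the endocardium at 0.5–0.6 μm on a Skyscan 1272 with no internal filter.
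5. To see what it gains on this rig, I'll scan one spare wrapped and then bare, and another bare and then wrapped, with identical settings. Collapse may carry over between scans, so I'll mainly compare sharpness and signal. If the second scan is always worse, I'll suspect accumulating damage, which could mask a benefit.

I should still expect shrinkage and collapsed heart lumens, possibly from the stain's high osmolarity or another preparation step. For heart shape, I'll take confocal images before preparing the embryos for CT.

The session will start with wrapped straws and drift correction. I'll keep the film if it wins in both orders, and drop it if bare scans are just as good in both.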